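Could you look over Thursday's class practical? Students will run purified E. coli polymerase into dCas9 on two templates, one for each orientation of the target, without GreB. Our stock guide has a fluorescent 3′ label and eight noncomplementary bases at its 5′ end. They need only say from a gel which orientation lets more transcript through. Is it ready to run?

I paused at the loose bases, because they hang where one of your polymerases will start undoing the guide's pairing. A free end probably makes a paired strand easier to peel. Here that should make the PAM-distal lane leakier, so a student quoting its percentage would underrate dCas9.

But your students are only ranking the lanes. With a plain guide, PAM-distal read-through is already around 40%, against nearly none from the PAM-proximal side. An unpaired 5′ extension weakens the distal block and leaves the proximal one alone, so it can only widen that gap. Tightening the distal block would take a different extension, one that bridges the bubble by pairing with the displaced DNA strand, and you have no need of that. Run the practical with your stock guide.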